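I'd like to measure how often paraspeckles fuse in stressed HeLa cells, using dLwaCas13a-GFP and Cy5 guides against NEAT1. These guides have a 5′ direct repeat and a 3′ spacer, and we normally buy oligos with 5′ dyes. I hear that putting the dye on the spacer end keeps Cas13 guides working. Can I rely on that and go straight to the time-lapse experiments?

Treat it as a good bet that needs checking. For dPspCas13b in zebrafish embryos, Cy3 on the repeat destroys labeling, while synthetic guides with Cy3 on the spacer end outperform unmodified transcribed ones. You are changing protein, dye and organism, and either result could change with them. Test 3′-Cy5, your usual 5′-Cy5 and unmodified guides at equal doses with one NEAT1 spacer. Compare signal-to-noise in GFP and validate the foci by single-molecule FISH. Favor 3′ Cy5 with an untouched repeat, and begin the fusion movies once it passes.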